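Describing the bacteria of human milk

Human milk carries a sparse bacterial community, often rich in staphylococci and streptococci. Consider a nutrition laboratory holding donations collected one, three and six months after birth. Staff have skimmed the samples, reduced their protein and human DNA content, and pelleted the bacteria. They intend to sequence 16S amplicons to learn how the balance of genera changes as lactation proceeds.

The measured balance depends on how the cells are opened. In bovine milk, mechanical disruption alone yields proportionally fewer staphylococci and streptococci, and lower Shannon diversity, than disruption preceded by enzymes. Amplicon quantity conceals the difference.

A sound starting procedure therefore has two 30-minute digestions at 350 rpm. The first, at 37 °C, uses 100 U mutanolysin and lysozyme (reasonably 25 µg/mL final) in 450 µL PowerFood Solution MBL. The second, at 55 °C, adds 10 µL of 12.5 mg/mL proteinase K. The lysate is heated at 70 °C for ten minutes, bead-beaten and column-purified.

Beating strength requires calibration, since greater force can distort proportions too. A whole-cell standard containing both genera, Gram-negatives and Corynebacterium is processed gently (10 seconds, 4 m/s) and harshly (six 30-second runs, 6.5 m/s). Agreement with its known composition determines the choice.

The evidence is inconsistent across laboratories and may not transfer to human milk. Verify it by comparing replicate extractions with and without digestion, judging composition and diversity against replicate variation.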